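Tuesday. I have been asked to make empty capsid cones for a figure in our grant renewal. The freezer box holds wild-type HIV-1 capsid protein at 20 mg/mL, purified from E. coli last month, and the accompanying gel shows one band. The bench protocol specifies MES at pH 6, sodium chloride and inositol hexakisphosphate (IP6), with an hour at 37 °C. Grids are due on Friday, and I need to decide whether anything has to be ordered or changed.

Is there any reason to distrust chloride here? The trouble I remember concerns HIV-2 capsid protein, which can refuse to assemble in NaCl, even at 3 M with IP6. For that protein I would use 1 M glutamate, and pH 7.0 to avoid getting mostly spheres. Reports on that behavior are mixed, so even then I would try both salts.

This box contains HIV-1 protein, for which NaCl, IP6 and pH 6 are ordinary cone-forming conditions. It does not need glutamate, and switching could change the shapes I am meant to photograph. I will follow the bench protocol as written.

I will add the protein last and watch absorbance at 350 nm against a protein-free blank. After the hour, 3.5 µL goes on a grid for 90 seconds, followed by washing and staining with 2% uranyl acetate. I will spin the remainder and run total, supernatant and pellet on a gel. Cloudiness and a pellet could both come from aggregates, so the micrographs will settle whether I have cones. Nothing needs ordering.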